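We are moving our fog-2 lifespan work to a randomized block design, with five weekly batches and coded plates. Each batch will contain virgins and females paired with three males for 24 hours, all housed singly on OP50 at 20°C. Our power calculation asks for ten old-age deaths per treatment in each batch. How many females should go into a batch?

Most people would start twelve per treatment, allowing a couple for wall climbing. Desiccation, however, takes only about 1%, while vulval rupture can take over half your virgins. Mating for 24 hours largely prevents rupture, but about half of those females will hatch larvae internally. Blocking reduces neither loss.

Assume 40–45% reach an old-age death. Dividing ten by 0.40 gives 25 virgins and 25 confirmed mated females per batch. Reports from other labs are mixed, so check these fractions by scoring causes of loss in a lifelong pilot.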